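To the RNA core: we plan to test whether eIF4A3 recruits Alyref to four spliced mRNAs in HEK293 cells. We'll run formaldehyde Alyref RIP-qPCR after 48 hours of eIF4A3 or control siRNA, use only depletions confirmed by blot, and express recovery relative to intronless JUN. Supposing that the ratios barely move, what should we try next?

Most people would suspect a failed knockdown, but your blots will exclude that. We would start with the denominator, which is trusted to be unresponsive and has no independent baseline. Whatever response a reference shares with the test disappears when the two are compared. Worm researchers meet this with L-glucose, a supposedly inert mirror image of glucose that can reproduce the sugar's effect and so conceal it.

If your knockdown removes Alyref from JUN and the targets alike, the ratios will hold steady, and you could wrongly dismiss recruitment.

Intronless mRNAs aren't assured negatives. As a class they crosslink to eIF4A3 and Casc3 above control, and depleting eIF4A3 can reduce their association with Alyref. Findings vary between labs, so JUN needs testing in your protocol. Split each lysate into input, Alyref IP and an equal-antibody IgG IP. Measure every amplicon in all three, adding two more intronless mRNAs and no-RT controls. Normalize each condition to its own input, and report both recoveries with their ratio. Count JUN as negative only if it stays near IgG and doesn't fall on depletion.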